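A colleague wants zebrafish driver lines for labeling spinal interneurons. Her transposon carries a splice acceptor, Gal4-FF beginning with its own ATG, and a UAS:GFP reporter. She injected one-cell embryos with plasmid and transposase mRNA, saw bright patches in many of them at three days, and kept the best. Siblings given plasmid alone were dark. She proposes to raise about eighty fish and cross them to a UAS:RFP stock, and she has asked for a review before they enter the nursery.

Her plan is sound, and she should keep Gal4-FF.

The choice of activator becomes a concern when Gal4 lacks a start codon and is made only as a fusion to the trapped protein. In that design, attenuated Gal4-FF can leave a small screen with no lines, probably because a weak activator with a fusion partner gives too little signal at endogenous levels. Gal4-VP16 is then the default, and anything weaker should be compared with it in injected embryos. Her Gal4-FF, however, has its own ATG. It does not depend on a fusion for translation, and it works well in such constructs. She needs neither a new vector nor an activator comparison.

She can proceed in the usual way.

1. For any further batches, inject about 25 pg of plasmid with 25 pg of transposase mRNA, and keep a plasmid-only control.
2. Image both groups at three days with identical settings. Her dark controls and bright injected embryos are what she should continue to see.
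3. Raise the brightest 20–30%. Estimate the number of lines per founder from the first crosses, since rates for fusion traps need not apply to this vector.
4. Cross founders directly to the UAS:RFP stock, and keep offspring with matching green and red patterns. Green alone suggests that a nearby enhancer is driving the built-in reporter without Gal4, which would make the line useless as a driver.
5. Identify the insertions by inverse PCR or 5′ RACE, and confirm that each is linked to its fluorescence pattern.
6. If she also wants to use a line as a mutant, measure the remaining wild-type transcript in homozygotes, because an insertion may not abolish it.
7. Retest any fading line against UAS:RFP before discarding it. The built-in reporter can be silenced while Gal4 remains active.

The embryos can go to the nursery as proposed.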